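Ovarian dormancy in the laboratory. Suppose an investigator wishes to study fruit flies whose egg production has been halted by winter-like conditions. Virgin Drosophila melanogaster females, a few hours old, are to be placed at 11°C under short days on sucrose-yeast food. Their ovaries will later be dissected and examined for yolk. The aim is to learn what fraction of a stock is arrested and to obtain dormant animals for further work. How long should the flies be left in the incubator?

The answer depends on the strain, and longer is not necessarily better. Canton S passes through deep arrest only briefly. The yolk-bearing fraction falls from about half at 1–2 weeks to below 10% at 3 weeks, then recovers in the cold to half at 6–9 weeks and about 70% at 12. Resorption of early yolk might explain the fall, but the cause is unsettled. By contrast, w1118 gains yolk steadily, and its dilp5 and dilp2-3 mutants stay more arrested than either strain.

Each background therefore needs its own curve, particularly as other wild types, diets and temperatures may behave differently. Distribute one cohort randomly, allowing at least four vials of about ten females for each of weeks 1, 2, 3, 6, 9 and 12. Stage the ovaries blind, taking any oocyte at stage 8 or later as positive.

Sample at a trough, or anywhere along a consistently low stretch. If incidence only rises, report it or choose another strain. When resources allow a single Canton S endpoint, choose 3 weeks.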